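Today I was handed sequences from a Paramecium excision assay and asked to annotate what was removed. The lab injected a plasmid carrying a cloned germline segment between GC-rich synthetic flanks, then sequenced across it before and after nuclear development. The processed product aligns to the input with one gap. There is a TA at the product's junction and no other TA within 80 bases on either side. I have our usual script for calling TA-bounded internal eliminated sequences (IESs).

Could this gap conceal two adjacent IESs? That happens when their retained spacer is too short to anchor an alignment, and it leaves two closely spaced TAs in the product. My junction has a lone TA, so that explanation is excluded and the ordinary script is appropriate. I will realign locally, consider equivalent gap placements, and check that one TA-bounded deletion reproduces the product exactly. If it does, I will report one IES, counting one TA in its length.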